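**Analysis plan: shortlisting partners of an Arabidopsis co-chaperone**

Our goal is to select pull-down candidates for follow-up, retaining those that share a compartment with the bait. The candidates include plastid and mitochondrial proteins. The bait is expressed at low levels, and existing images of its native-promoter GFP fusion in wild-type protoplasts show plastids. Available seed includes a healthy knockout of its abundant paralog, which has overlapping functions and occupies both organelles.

Localization images arise when enough fusion protein accumulates in a compartment to exceed background in a particular genotype. With an abundant, redundant paralog present, a scarce bait can remain undetectable in one compartment despite sensitive imaging. Filtering on the existing images could therefore discard every real mitochondrial partner.

Before filtering, we will transfect the native-promoter fusion into verified paralog-knockout and wild-type protoplasts in parallel. This is the primary comparison. A strong-promoter fusion in wild type will provide a secondary test. At about 24 hours, we will score mitochondrial dye overlap in single sections at matched settings, using dye-only thresholds for each genotype and the tagged paralog as a positive control.

If both tests show mitochondrial signal, mitochondrial candidates will stay on the shortlist. If only overexpression does, they will be provisional because the bait may be mistargeted. If neither does, they will receive lower priority.

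Support for this design is limited to one paralog pair, and mutant images do not establish wild-type amounts. We will therefore also check wild-type organelle proteomics.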